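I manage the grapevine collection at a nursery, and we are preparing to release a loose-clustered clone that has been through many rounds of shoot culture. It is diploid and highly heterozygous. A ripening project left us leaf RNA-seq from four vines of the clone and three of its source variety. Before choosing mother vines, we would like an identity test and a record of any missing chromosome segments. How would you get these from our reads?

Treat your four vines as potentially different genotypes when looking for missing segments. Shoot culture can pass different cell lineages to different vines, and grapevines often keep distinct cell layers. Merging reads dilutes a loss, while insisting that all four agree can remove the deletion most of your stock carries.

Start with sites heterozygous in all three source vines, each with depth above 10 and more than five reads per allele. Compare the source vines with one another to see how much imbalance arises as background.

Next, plot allele fractions by position for each clone vine alone, using well-covered sites. Look for neighboring genes that lose alleles together, in short runs as well as wide windows. Restore sites dropped by SNP-cluster filters and inspect those too. In a diploid, a deletion in every cell removes heterozygosity throughout the segment. If only a proportion f of cells carries it, the affected allele falls to about (1−f)/(2−f), so loss in half the cells gives roughly 1/3. Keep these partial shifts, and keep regions found in just one vine, noting which are shared.

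Then sequence a couple of sites per region in genomic DNA, because unequal allele expression can mimic loss. Test dozens of vines beside the source variety, since one positive among four says little about frequency. Include leaves, roots and cane tissue, especially from prospective mother vines. Use digital PCR to distinguish deletion from copy-neutral loss of heterozygosity.

For the identity test, do require agreement. Choose point variants present in all four vines and absent from the source and related clones, then validate them in other vines from different batches.

Your stock may turn out to be uniform, but these checks are how you find out. Expect rough boundaries and no information on silent or homozygous regions, and do not assume that a deletion explains the loose clusters.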